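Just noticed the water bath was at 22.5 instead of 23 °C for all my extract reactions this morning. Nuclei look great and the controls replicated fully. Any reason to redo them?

No, there's no reason to redo them. Egg extract works well at 22.5 °C, all your reactions shared the same temperature, and good nuclei with full replication show that they ran properly. At most they were slightly slower, which would only matter for a very close comparison of kinetics between days. Note the actual temperature and use the data.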